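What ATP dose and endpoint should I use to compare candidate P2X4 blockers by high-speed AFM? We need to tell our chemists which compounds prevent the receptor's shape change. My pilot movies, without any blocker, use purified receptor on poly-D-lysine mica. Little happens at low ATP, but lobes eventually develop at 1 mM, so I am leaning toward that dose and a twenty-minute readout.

Fix the blocker-free control first. P2X4 can change shape within seconds, so needing that dose and that wait points to the coating, which may restrain the receptor or capture ATP. A weak control obscures inhibition, and excess ATP could outcompete a useful competitive blocker.

Switch to bare, freshly cleaved mica pretreated for 30 minutes with 1 M KCl in 10 mM Tris-HCl, pH 8.0. Wash into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Allow about 30 minutes for adsorption, rinse lightly, and add 200 µM caged ATP in the dark with compound or vehicle. Calibrate the release, collect a baseline, and uncage at two frames per second.

Accept that the particles will slide around. Track and align them, then average about ten per time point, without imposing symmetry or picking only lobed ones. Choose your endpoint where the vehicle response levels off, and include UV-only and washout controls.

Evidence that the coating alone causes the delay is limited, so run vehicle on both surfaces with the same pH and ATP delivery.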